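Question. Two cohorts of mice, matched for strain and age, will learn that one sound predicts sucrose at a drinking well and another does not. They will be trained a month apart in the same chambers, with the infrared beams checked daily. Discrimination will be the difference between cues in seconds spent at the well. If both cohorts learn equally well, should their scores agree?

Model answer. Sensor drift over the month comes to mind first, but the daily checks address it. The weakness is that a single indicator is expected to capture every version of the thing measured. When the mixture of versions changes, a selective indicator moves even though the total may not. Thus cells can lose all binding of antithrombin, a probe for a particular sulfate modification of sugar chains, while keeping most of that modification in arrangements the probe ignores.

Seconds at the well favour mice that linger. A cohort with more quick visitors or early arrivers would score lower and be wrongly judged to have learned less. Identically trained rats do vary in this way, and their most revealing measure can change between cohorts and during training. In mice, disagreement is therefore a reasonable suspicion, though neither cohort can be picked beforehand as the lower.

To check, report time, entries and cue duration minus first-entry latency. Standardize each within each mouse, over all cues and sessions together, and add first principal component scores fitted to that mouse's trials, with higher meaning stronger approach. If style explains a cohort gap, these scores should narrow it, though they may not close it.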